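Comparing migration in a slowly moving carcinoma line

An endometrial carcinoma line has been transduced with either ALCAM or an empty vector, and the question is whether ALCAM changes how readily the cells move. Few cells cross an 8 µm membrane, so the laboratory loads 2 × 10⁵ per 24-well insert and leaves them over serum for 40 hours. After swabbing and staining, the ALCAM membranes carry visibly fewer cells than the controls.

These counts cannot yet be read as motility. ALCAM is an adhesion molecule, and crowded cells can reaggregate and hold one another above the pores. A stickier line may therefore appear slower even when its individual cells are faster.

Coverage equals cell number × cell footprint ÷ membrane area. With cells 15 µm across, this load fills a 0.33 cm² membrane before any spreading.

The essential correction is to seed about 2 × 10⁴ cells, giving roughly 10% coverage, and fix early. Keep dense inserts alongside. Pilot both lines at 4, 8 and 16 hours, staying below their doubling time, and examine the upper surface before swabbing. Take the earliest countable time at which both sparse cultures remain mostly single cells. When numbers are low, count entire membranes and add inserts first.

Calculate the ALCAM-to-vector ratio for each density at matched times. Similar ratios make crowding an unlikely explanation. If they differ, report both and use the sparse value for individual motility. Evidence for outright reversal is limited, and the density at which it occurs is unknown.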